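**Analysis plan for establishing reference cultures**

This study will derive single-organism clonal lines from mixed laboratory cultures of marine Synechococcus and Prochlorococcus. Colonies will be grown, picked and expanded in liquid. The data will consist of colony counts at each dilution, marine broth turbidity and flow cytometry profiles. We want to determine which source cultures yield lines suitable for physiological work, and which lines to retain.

Because pour-plate colonies often remain contaminated, we will attempt purification on filters over helper bacteria. This works for several Synechococcus strains, though superiority to other methods has not been shown. In Prochlorococcus, clean clones are established only for clade LLIV. Strains known to fail on these filters, including MED4, NATL2A, SS120 and MIT9211, will be excluded from them.

1. **Starting purity.** We will inoculate marine broth beside a sterile-medium control and look by cytometry for SYBR Green-positive cells lacking chlorophyll. Cultures with no such cells and clear broth after three days may be pour plated if they form colonies unaided. Contaminated cultures will be passaged in exponential growth as needed to bring heterotrophs below 50%, preferably 10%.
2. **Medium.** Seawater with 0.3% low-melting-point agarose, Pro99, 1 mM fresh sulfite and 6 mM bicarbonate will receive 100,000 Henriciella/mL at 35°C before pouring.
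3. **Spotting.** A 47 mm, 0.2 µm polyethersulfone filter will be laid on the set gel and immediately given twelve 10 µL spots at 125 cyanobacteria/mL, about one cell each. Separate controls will comprise denser spots, up to undiluted, and a pour plate.
4. **Incubation.** Spots will dry completely under laminar flow for 30–60 minutes. Sealed plates will stand upright for four to six weeks, with dense spots expected within two.
5. **Screening.** Many colonies from the most dilute spots will each enter 200 µL of Pro99, and 20 µL will be tested in 180 µL of broth. Cytometry will follow after growth and after scale-up.
6. **Failures.** Contaminated picks will be replated, since a second round can succeed. Growth confined to controls will prompt a change of helper, ideally to one from the source culture, although that fix is unproven. Continued failure, or no growth, will prompt liquid dilution.

We will retain lines that pass every screen and describe them as clean and probably clonal.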